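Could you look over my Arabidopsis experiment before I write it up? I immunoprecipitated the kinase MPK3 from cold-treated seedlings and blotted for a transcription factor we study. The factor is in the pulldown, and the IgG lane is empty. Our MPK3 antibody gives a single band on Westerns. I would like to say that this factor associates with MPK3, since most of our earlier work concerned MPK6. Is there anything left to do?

First find out whether your beads also carry MPK6. A Western tests the antibody on denatured protein. In native extract it may capture the related kinase too, along with that kinase's partners, and the IgG lane would still be empty.

Compare the immunogen with MPK6 and other close family members, and get a selective detection antibody for each plausible match. Then cold-treat wild-type and mpk3 null seedlings and run identical pulldowns. Blot input, IgG and IP lanes for the factor, MPK3 and each relative. Include relatives you cannot see in the input, since the beads concentrate them. Compare the two inputs as well, because extra MPK6 in the mutant would exaggerate its capture.

If the factor and MPK6 are missing from the mutant pulldown but present in its input, recovery depends on MPK3 and you can report the association. If both remain above IgG, the antibody cross-reacts, and either kinase could be responsible. In that case, leave the assignment open until you have used an antibody validated by IP from the mutant, or pulled down each tagged kinase at comparable expression.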